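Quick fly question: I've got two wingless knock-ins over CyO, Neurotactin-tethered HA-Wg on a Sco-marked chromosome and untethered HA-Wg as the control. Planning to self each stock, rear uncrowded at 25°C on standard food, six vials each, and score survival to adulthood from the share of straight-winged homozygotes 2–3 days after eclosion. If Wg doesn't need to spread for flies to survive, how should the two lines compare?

Selfing a balanced stock gives one quarter knock-in homozygotes, one half heterozygotes and one quarter CyO homozygotes. The last class dies, so fully viable knock-in homozygotes should make up one third of adults. Curly scores reliably in uncrowded cultures at 25°C, and the food, balancer and HA tag are shared, so none should separate the lines.

Selfing also makes everything else on the knock-in chromosome homozygous. An unknown recessive lethal is only a possibility in either stock, but the tethered line carries a known one. Sco (Scutoid), used as a dominant bristle marker, is a chromosomal rearrangement that is essentially lethal when homozygous. Because CyO suppresses recovery of recombinants, virtually every tethered-Wg homozygote will also be Sco/Sco. That is enough to remove almost the entire class being counted, whatever tethering does.

Even if Wg need not spread, the control should therefore give about one third straight-winged adults and the tethered line almost none, falsely suggesting that spreading is essential. Sco should first be recombined away in females carrying the tethered chromosome over an unbalanced wild-type homologue. The loci are roughly 30 map units apart, so recombinants will be common. Several independent Sco-free chromosomes can then be confirmed by PCR for the knock-in, rebalanced and intercrossed. Alternatively, each existing stock can be crossed to the same Sco-free wg null over CyO, although that tests survival on a single copy. With Sco removed, both lines should approach one third straight-winged adults if spreading is dispensable, provided that late-emerging flies are counted too.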